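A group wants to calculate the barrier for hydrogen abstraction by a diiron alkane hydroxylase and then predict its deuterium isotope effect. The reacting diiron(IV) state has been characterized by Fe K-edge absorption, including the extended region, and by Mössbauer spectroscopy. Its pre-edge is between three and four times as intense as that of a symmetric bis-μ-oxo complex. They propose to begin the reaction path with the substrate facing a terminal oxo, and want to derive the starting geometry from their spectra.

The barrier depends on which oxygen accepts the hydrogen, so the core must be established first.

Each pre-edge transition has an energy E and an oscillator strength f that grows with 3d–4p mixing. The area is kΣf and the centroid is Σ(fE)/Σf, with k and an energy offset calibrated on known complexes treated identically. Mixing reflects short, covalent, unevenly placed bonds, regardless of whether their oxygen also binds another iron. Hence skewed bridges can multiply the calculated area by about four without any terminal oxo. How often real cores do this is unknown.

It follows that symmetric closed, skewed closed and open geometries all need optimizing in this protein, with different terminal protonation and hydrogen bonding.

Double bridging constrains the metal separation to roughly 2.8–3.0 Å, against 3.2 Å or longer after opening, so test each geometry against EXAFS. Skewing also gives the irons different electron densities and widely separated isomer shifts. Simulate the Mössbauer spectrum from both computed shifts and the observed quadrupole splitting. One narrow doublet disfavors skewing, but two cannot prove it.

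Start the reaction path from the geometry that fits distance, equivalence and pre-edge together. If several survive, calculate barriers and isotope effects for each.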